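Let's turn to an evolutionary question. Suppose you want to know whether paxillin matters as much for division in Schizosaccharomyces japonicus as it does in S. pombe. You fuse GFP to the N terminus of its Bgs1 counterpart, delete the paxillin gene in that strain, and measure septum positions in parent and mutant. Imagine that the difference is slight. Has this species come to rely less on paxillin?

Measure the deletion with untagged Bgs1 before you compare species. In S. pombe, GFP-Bgs1 partly rescues pxl1Δ sliding and septation defects, and it reportedly helps an rng2 mutant too. Normal cells have nothing to rescue, so even a matched comparison makes paxillin look less important. Your evolutionary difference could therefore come from the tag.

We can't assume that this carries across species, so test it. Stain parent and mutant, with and without GFP, using Calcofluor White, and count off-center septa. A smaller gap in the tagged pair indicates suppression. Base your evolutionary argument on the untagged pair.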